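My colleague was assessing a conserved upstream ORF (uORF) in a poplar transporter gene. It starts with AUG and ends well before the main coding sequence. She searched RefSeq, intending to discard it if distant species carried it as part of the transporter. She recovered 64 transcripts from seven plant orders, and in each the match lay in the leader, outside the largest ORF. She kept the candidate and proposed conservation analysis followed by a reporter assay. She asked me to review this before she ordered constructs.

Start by counting how many transcripts place the uORF inside the main ORF. Here none do, so fused / (fused + separate) is 0/64, from well over the minimum of ten transcripts. Her decision stands.

Discarding candidates for distant fusions causes trouble when a minority of transcripts are fused. Real regulators can reach about a quarter through splice variation, which is why plant candidates are set aside only at 0.3 or above. With no fusions, that issue does not arise, and she can continue as planned.

1. Record the search settings. Suitable ones are tBLASTx with an E-value up to 2000 for the short query, keeping transcripts that also match the transporter below 0.1, in frame within their largest ORF.
2. Align the peptides and confirm that the same region is conserved in at least three orders.
3. Take one sequence per order and look for a median pairwise Ka/Ks below 0.5. This supports constraint on the peptide, although it does not demonstrate regulation.
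4. Make the routine check of protein databases and annotated splice variants. A fusion in a few species would be tolerable.
5. Build one reporter with the native leader and another with the conserved region frameshifted. Restore the frame before the stop codon, so that the peptide changes while its start and stop remain.
6. Transfect each alongside a control reporter. Normalize activity to that control, then divide by normalized reporter mRNA to distinguish translation from transcript abundance.
7. Compare the constructs. Higher translation from the mutant supports sequence-dependent repression. No difference leaves the question open, because the peptide may act only with a particular metabolite or condition.

If the conservation and database checks hold, she should order the constructs.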